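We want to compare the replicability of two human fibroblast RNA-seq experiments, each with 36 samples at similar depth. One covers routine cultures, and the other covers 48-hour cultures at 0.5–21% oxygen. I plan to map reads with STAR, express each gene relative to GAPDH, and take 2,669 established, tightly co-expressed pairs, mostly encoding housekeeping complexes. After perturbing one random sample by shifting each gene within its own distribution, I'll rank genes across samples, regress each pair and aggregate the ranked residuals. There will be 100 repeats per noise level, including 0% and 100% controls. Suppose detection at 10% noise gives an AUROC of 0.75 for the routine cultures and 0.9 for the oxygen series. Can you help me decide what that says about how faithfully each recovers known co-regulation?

That gap would not show that the oxygen series recovers co-regulation more faithfully, because your GAPDH normalization could produce it by itself.

GAPDH is a HIF target, and 48 hours at low oxygen can raise its transcript roughly two- to severalfold. Dividing by it makes otherwise steady genes fall together as oxygen drops. Housekeeping genes usually vary only modestly, so this shared denominator can dominate their ranks across samples and make even unrelated genes correlate tightly. Ranking preserves the artefact, since the sample order has already changed. Your perturbation then stands out against smaller background residuals, raising the AUROC. The routine cultures, with steadier GAPDH, get much less of this boost, and the 0% and 100% controls can look normal in both.

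Renormalize the counts with TMM or DESeq2 size factors and rerun, including expression-matched random pairs as a baseline. Also regress out oxygen level, since a wider biological range can strengthen correlations without better measurement. An advantage that survives those changes and is specific to the established pairs would support better recovery.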